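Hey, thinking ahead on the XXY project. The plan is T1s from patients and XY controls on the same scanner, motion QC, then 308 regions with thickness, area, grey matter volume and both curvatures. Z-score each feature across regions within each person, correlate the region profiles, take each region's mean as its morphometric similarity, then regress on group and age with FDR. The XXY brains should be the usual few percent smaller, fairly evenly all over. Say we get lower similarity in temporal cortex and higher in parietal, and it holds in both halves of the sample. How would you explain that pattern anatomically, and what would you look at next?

I'd read it as a regional change in cortical organisation. In XXY, temporal cortex has a structural profile less like the rest of the cortex, while parietal cortex has become more like it. That could reflect altered differentiation, although it doesn't directly show weaker or stronger connections.

The smaller brains might seem a possible cause, but Z-scoring each feature within each person removes any uniform scaling. If every region's area falls by 4%, its Z-score is unchanged, and the same holds for the other features. Only uneven changes survive, and a fairly even reduction of a few percent leaves little to produce opposing temporal and parietal effects.

Next I'd break the regional means into their edges to see which pairings changed, and drop each feature in turn to see whether thickness, area or folding drives them. Then I'd compare the effect map with control similarity, cytoarchitectonic classes and X-linked gene expression, especially genes escaping inactivation, using spin tests. If you have language scores, I'd also relate those to the temporal effect.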